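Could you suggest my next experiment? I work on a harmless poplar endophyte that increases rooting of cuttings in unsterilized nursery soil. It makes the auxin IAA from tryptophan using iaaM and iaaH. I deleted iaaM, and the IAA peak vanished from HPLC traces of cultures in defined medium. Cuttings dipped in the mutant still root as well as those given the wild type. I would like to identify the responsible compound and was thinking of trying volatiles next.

Keep IAA on your list. IaaM makes indole-3-acetamide, and IaaH converts that to IAA. Plants and other microbes can make the amide too, so your mutant may resume production once it reaches a cutting. Whether enough is available in your soil needs testing.

1. Delete iaaH in frame in the wild type. Compare rooting with the parent and both mutants in your nursery soil. This is the comparison that matters most.
2. Culture the three strains with and without a noninhibitory dose of the amide, then measure IAA by HPLC and test rooting activity. Include solvent and amide-only controls, especially as plants can convert the amide themselves.
3. Read both experiments together. If rooting falls only with the iaaH mutant, and feeding restores IAA to the iaaM mutant but not the iaaH mutant, an outside supply is likely. If neither deletion affects rooting, bacterial IAA is probably dispensable there.
4. Confirm any loss by complementing iaaH, counting bacteria on the cuttings and measuring both compounds around the roots.

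For now, report that iaaM is dispensable and that IAA's role is unresolved.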